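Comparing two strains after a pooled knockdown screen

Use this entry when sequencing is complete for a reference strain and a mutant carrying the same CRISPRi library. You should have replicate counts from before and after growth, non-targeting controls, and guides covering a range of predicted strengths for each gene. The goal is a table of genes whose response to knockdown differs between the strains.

A quick ranking by area between curves can label highly sensitive genes as unchanged, because both strains reach the fitness floor with all but the weakest guides.

1. Calculate control-normalized log2 fold changes at matched generations, since depletion accumulates with growth.

2. Fit sigmoids against strength, scaled from 0 to 1, allowing negative midpoints and intercepts. Even the lowest-rated guides can repress.

3. Take the mean mutant-minus-reference gap. This area score captures broad changes.

4. Take the fitted gap at zero strength for every gene, including flat, depleted ones. This catches sensitive genes that have become more so.

5. Tabulate the union of genes with either 95% interval excluding zero, using a paired bootstrap with replicate variation. Requiring both would undo step 4.

6. Check that several weak guides agree and have detectable counts, because one outlier can shift an intercept. If everything saturates, use earlier samples.

7. Retest key hits with weak, strong and non-targeting guides, as the second score has had little validation. Only the weak guide should clearly separate the strains.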